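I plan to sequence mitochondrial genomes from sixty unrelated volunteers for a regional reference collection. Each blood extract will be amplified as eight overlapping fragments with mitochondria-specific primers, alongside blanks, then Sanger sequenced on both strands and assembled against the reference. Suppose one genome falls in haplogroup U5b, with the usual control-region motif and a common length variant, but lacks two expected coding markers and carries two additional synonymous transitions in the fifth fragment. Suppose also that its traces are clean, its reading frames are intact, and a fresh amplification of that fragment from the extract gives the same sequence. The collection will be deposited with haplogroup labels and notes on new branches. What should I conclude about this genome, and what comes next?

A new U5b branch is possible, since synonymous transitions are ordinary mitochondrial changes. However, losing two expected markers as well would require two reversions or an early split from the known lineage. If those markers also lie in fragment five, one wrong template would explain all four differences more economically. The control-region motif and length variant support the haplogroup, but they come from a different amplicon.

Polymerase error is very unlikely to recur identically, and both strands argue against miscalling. Which products has my repeat actually tied to this volunteer? It ties only fragment five to the extract. The other seven were each amplified once, and the U5b label rests on them. If they came from another volunteer's tube, fragment five would be the correct piece and would reproduce exactly as it has. Traces and blanks would be clean too. Seven fragments agreeing is less reassuring than it looks, because one wrong tube at setup could feed all seven reactions.

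This is only a possibility, but it could make most of the genome wrong, so I will hold back both the label and the branch note. I will re-amplify the control region and another fragment carrying U5b markers from the original extract, and read the diagnostic sites. If they change, I will resequence the whole genome and look for the donor among the other fifty-nine. If they reproduce, and fragment five fits no other lineage, I will deposit it as U5b with private variants seen in one person.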